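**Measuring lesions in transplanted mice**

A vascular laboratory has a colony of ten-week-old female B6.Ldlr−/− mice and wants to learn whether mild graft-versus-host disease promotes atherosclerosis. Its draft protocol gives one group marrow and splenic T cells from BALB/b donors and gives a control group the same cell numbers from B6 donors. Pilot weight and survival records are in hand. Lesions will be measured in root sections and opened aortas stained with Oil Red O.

Add a group given BALB/b marrow alone, and make it the main control. These mice share the experimental group's donor genetics but develop little graft-versus-host disease. The drafted control has macrophages from a more susceptible strain, so it may develop larger lesions even when alloreactivity is harmful. Add a B6 marrow-only group too, so that the B6 pair can reveal any effect of T cells without a mismatch.

After 9 Gy, inject five million marrow cells with or without five million T cells. Begin eight weeks of western diet on day ten. Allow roughly fifteen mice per group, adjust this from pilot data, and confirm comparable weight and survival.

Within each donor strain, subtract the marrow-only mean lesion area from the mean with T cells. Test whether these differences are unequal using the interaction in a two-way analysis of variance. Expect an increase only with BALB/b. Measure total and VLDL cholesterol, since altered lipids could contribute.

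The evidence concerns early lesions in one pairing, and reports conflict. Gauge the donor effect in your colony from the two marrow-only groups.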